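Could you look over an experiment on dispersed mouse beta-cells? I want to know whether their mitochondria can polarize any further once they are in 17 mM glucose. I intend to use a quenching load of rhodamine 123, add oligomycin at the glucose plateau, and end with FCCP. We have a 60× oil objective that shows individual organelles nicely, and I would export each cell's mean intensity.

Export nuclear and mitochondrial intensities too, since your optics make that cheap. In INS-1E and INS-1 832/13 cells at high glucose, oligomycin makes the mitochondria themselves fainter, so a cell average mimics hyperpolarization. This isn't established in primary beta-cells, but the nucleus follows cytosolic dye and will tell you how to read yours.

Record baseline, glucose, 2 µg/mL oligomycin and 1 µM FCCP, and give a second dish vehicle in place of oligomycin. Apply a spatial high-pass filter to get a mitochondrial trace, where any dimming will show. Collapse that filtered movie into a maximum projection and mark a patch of each nucleus that stays clear of mitochondria throughout. Measure those patches in the original movie after subtracting background.

They should darken with glucose and brighten with FCCP. If they don't, use calibrated, nonquenching TMRM instead. If they do, take your oligomycin answer from them. When only the cell average drops, report no evidence of further polarization. When both nucleus and cell average drop beyond vehicle, report support for hyperpolarization, and calibrate if you need its size.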